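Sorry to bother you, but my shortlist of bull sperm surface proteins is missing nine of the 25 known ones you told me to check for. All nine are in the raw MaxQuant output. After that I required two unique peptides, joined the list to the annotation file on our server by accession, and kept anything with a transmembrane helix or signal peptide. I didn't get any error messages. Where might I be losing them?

My best bet is the join to the annotation file, because unmatched accessions disappear or get blank annotations without any error. To find out, search for your nine in the table after each step, then look them up directly in the annotation file. That should take ten minutes.

If they go at the join, check the identifiers. MaxQuant often lists several accessions in one cell, separated by semicolons, and these won't match a single accession. Split them, strip isoform suffixes and FASTA prefixes, and keep a group if any majority member qualifies. The server file may also come from a different release, or cover only reviewed entries, which omits much of the bovine proteome. Download fresh UniProt annotations for your accessions, and use a left join so unmatched rows stay visible.

If they go at the last filter, the annotation may be incomplete, with blanks being read as negatives. Check how the file was made, since online InterProScan around 2013 could silently omit helices, and possibly signal peptides, for sequences identical to UniProt entries. Run the missing proteins directly through DeepTMHMM, SignalP and NetGPI, checking that they aren't fragments missing the N-terminus. Some real sperm surface proteins attach peripherally and have neither feature, so add a separate category for those with published surface evidence.

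If they go at the peptide filter, they are probably small, heavily glycosylated or sharing peptides with close relatives. Use the "Razor + unique peptides" column instead, and keep convincing single-peptide hits in a lower-confidence tier.

Also check whether MaxQuant flagged any as contaminants. Its contaminant list contains many bovine proteins, and the CON__ prefix can break your join even if you never removed those rows.

Once you've found the cause, rerun the whole list rather than adding the nine back, since you're probably losing unknown proteins the same way. And it's no bother, as this is exactly what the check was for.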